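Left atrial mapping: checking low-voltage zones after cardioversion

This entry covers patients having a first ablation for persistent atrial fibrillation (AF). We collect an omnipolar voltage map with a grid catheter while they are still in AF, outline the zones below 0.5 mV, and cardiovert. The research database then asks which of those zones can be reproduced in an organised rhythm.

1. Before ablating, acquire bipolar maps paced at 600 ms and then 250 ms. Some tissue loses voltage only at fast rates, so slow pacing alone cannot establish artefact. Expect roughly nine in ten zones missing at 600 ms to return. Fast pacing goes last because it can restart AF.
2. Keep the catheter, settings, point density and proximal coronary sinus pacing site constant, so that only rate changes.
3. Accept only 1:1 capture, and pause if blood pressure falls. If 250 ms is unsustainable, record the fastest tolerated interval and analyse that patient separately, because zones may stay hidden.
4. Pair points within 3 mm and apply 0.5 mV throughout, so that the maps are comparable.
5. Enter zones as fixed (low at 600 ms), functional (normal at 600 ms, low at 250 ms) or unconfirmed (normal at both). Without a fast map, zones normal at 600 ms are indeterminate.
6. Report each class and the reproduced fraction, (fixed + functional) / all AF zones assessed at both rates. Reproduction neither proves fibrosis nor justifies ablation.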